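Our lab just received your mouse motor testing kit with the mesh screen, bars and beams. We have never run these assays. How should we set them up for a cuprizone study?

Make the beam your main test, with the bars and screen as supporting measures, because cuprizone causes subtle coordination deficits and little outright weakness. A usual design is 0.2% cuprizone for five to six weeks in eight-week-old C57BL/6 mice, with 12 to 15 per group and controls on matched chow. Test at baseline, at weeks three and five, and two weeks after withdrawal if you are studying recovery.

Clamp the beam about 50 cm above padding, with a dark goal box at the far end and an 80 cm run marked, if its length allows. Train with three crossings daily for three days before baseline, starting wide and moving to the beams nearest 12 and 6 mm. On test days, film two or three crossings per width and score crossing time and hind foot slips. Slips are usually more sensitive, and a mirror lets you see both sides.

For horizontal bars, use the same height, let the mouse grip the middle with its forepaws, and time it until it falls, up to 30 seconds. Count reaching a support as full success, and note whether it lifts its hind paws to the bar. Start with a bar about 2 mm thick, since thicker ones are harder to hold.

For the screen, place the mouse in the center, invert it over two seconds and hold it 40 to 50 cm above padding. Record the time to fall over three trials, with a 120 second cutoff and at least five minutes of rest between them. Film and score how they hold on too, since mildly impaired mice can last as long as controls by keeping still, hooking their hind paws and wrapping their tails. If treated mice do this more, or most mice reach the cutoff, rely on the bar for strength.

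Give mice 30 minutes to settle in the room, keep the order as beam, bars, then screen, and score blind. Clean and dry the equipment between animals. Weigh them every session, because cuprizone causes weight loss and lighter mice hang longer.

Normal scores don't mean the cuprizone failed, so confirm demyelination with corpus callosum histology. If you need a more sensitive functional readout, a running wheel with irregularly spaced rungs is a good next step.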